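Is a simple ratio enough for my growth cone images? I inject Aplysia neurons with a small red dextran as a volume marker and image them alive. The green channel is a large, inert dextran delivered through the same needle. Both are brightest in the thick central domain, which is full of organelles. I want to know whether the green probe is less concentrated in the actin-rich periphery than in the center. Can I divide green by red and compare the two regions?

**Best answer:** Yes, that ratio answers your question.

Dividing by a volume marker becomes misleading when part of the signal comes from probe stuck to structures. This happens when G-actin is stained with DNase I, which also binds mitochondria and filament pointed ends. For that stain, you would extract living sister cells before fixing them and measure how much signal remains in each region.

Your green probe, however, is an inert dextran. It has no such binding sites, and mitochondria exclude both of your dyes. Extraction would simply wash both away, so proceed as you planned.

1. Subtract the background from each channel.
2. Mask pixels with negligible red signal, where division mostly amplifies noise.
3. Calculate R = green/red in the periphery and in the center.
4. Calculate E = R(periphery)/R(center) for each cone, which cancels differences in the amount injected.

Repeat this across cultures. If E is consistently below 1, the large dextran is depleted in the periphery relative to the small one.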